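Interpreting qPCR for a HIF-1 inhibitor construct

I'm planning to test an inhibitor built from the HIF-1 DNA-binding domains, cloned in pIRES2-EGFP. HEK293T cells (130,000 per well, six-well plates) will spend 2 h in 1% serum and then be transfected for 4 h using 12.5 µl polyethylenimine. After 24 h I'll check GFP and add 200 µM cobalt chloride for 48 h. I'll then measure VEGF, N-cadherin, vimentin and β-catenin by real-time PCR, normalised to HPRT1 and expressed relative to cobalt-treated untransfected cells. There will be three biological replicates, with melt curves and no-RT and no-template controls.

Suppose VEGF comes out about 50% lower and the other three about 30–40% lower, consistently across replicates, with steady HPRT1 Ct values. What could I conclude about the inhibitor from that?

Your comparison changes several things together: the inhibitor, polyethylenimine exposure, plasmid load and EGFP expression, plus the low-serum period unless the controls share it. If your stock is the usual 1 mg/ml, 12.5 µl gives roughly 6 to 12 µg/ml in 1 to 2 ml. That is a substantial dose for only 130,000 cells coming out of low serum, and two days of cobalt follow. The burden also outlasts the four-hour transfection, because HEK293T cells can replicate this SV40-origin plasmid and express it heavily for days.

Against that, a 30 to 40% decrease is only about 0.5 to 0.7 cycles, and a 50% decrease is one cycle. Transfection stress could plausibly produce shifts of this size. Losing just one doubling would also leave the transfected wells half as dense, which matters for adhesion and cytoskeletal genes. Steady HPRT1 argues against unequal cDNA input, but does not exclude gene-specific responses, and a transfection effect would repeat in every replicate.

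You also have no measure of how much expression cobalt induced. If VEGF rose fourfold, halving it would remove two thirds of the induction, which is reasonable for an inhibitor. The other three may barely respond in these cells, particularly β-catenin, which is regulated largely through protein stability. Cobalt would need to raise them roughly 1.4 to 1.7-fold for even complete reversal in every cell to explain your decreases.

You could conclude that the four transcripts are lower in transfected, cobalt-treated cultures, but not that the inhibitor caused this. VEGF is the likeliest to include real HIF inhibition, while the similar falls in the others could readily be nonspecific. Use empty pIRES2-EGFP as the comparator, matching DNA, polyethylenimine and serum handling, and run both plasmids with and without cobalt, checking GFP-positive fraction and cell number. Reduced cobalt induction relative to empty vector would support inhibition.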